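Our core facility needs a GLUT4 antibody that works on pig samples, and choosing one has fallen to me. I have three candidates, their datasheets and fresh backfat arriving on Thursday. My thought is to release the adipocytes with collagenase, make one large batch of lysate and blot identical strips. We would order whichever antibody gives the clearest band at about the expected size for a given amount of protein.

What else in that lysate could light up at about the right size? Ordinary isolation medium supplies bovine serum albumin (BSA), which runs at 60–65 kDa and can pick up antibodies nonspecifically. With GLUT4 at approximately 54 kDa, I might award the order to the best albumin binder. BSA would also take up part of my measured load, making a good antibody seem weak against total protein.

More washes would probably just fade the impostor, and switching to an actin reference would do nothing to it. These cells are going directly into SDS, so I will make both the collagenase solution and the washes without BSA.

I do not expect a large drop in cell numbers, but that is poorly established, and I need to see it for pig tissue. On Thursday I will digest a matched portion with BSA and compare the harvests. Every strip will carry about 10 µg of each preparation, with an additional strip probed for BSA. A band that strengthens along with albumin will count against that candidate.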